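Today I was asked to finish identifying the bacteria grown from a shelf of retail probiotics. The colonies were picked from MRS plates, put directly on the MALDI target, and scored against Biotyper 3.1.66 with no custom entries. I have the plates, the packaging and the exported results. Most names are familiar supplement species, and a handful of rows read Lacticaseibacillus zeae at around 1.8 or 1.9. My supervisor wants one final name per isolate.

Each row arises when the software compares a colony's protein profile with stored spectra and reports the nearest one. Close relatives have similar profiles, smears vary in quality, and commercial strains may be missing from the library. Any of these could put a neighbor on top, although the cause is unproven.

What matters for me is the direction of the error. With this preparation and library, a probiotic isolate called L. zeae at 1.7–2.0 is most often L. rhamnosus. My instinct would have been L. casei, which is more closely related and has just one spectrum. But that assumes L. rhamnosus always finds its own thirteen, and it doesn't.

So my first reaction tubes get L. rhamnosus primers known to reject L. zeae and L. casei. Positives get an independent assay before I edit any names. Negatives with amplifiable DNA move on to L. casei and L. paracasei assays. The evidence behind this ordering is slim, so I'll let it choose my first test and let the DNA decide the name.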